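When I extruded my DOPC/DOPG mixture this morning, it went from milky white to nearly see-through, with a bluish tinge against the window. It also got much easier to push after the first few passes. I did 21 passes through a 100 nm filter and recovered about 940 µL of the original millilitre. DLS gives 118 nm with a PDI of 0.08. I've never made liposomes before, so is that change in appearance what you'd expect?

Yes, that's exactly what you'd expect, and you've made a good batch. The starting suspension is milky because it contains large, multilayered vesicles that scatter light strongly. Extrusion turns them into small ones that scatter much less, and scatter blue light more than red, hence the tinge. Pushing gets easier because the big vesicles are broken down in the first few passes.

Your numbers agree. A diameter of 118 nm is typical for a 100 nm filter, since vesicles deform through the pores and DLS weights larger particles more heavily. A PDI of 0.08 means a narrow distribution, and the missing 60 µL is ordinary dead volume.

Keep them at 4 °C in the dark, ideally under argon or nitrogen, and use them within about a week. Avoid freezing, and dilute into buffer of matching osmolarity so they keep their size. They're ready to use.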